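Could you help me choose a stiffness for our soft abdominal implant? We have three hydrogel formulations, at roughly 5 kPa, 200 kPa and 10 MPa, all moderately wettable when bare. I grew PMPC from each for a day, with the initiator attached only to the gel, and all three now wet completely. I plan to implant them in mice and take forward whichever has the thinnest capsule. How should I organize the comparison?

Check the coatings first, because they could decide your ranking. With initiator only on the gel, PMPC can reach micrometre thickness, and your switch to complete wetting suggests that it has. The accompanying roughness can make fibrosis much worse than on bare material, and you might blame stiffness for it.

1. Profile every formulation optically, coated and bare, without changing the settings.
2. Where coating has multiplied the roughness, start again with 50 mM free initiator alongside 500 mM monomer. Repeat units number approximately conversion × [monomer]/[free initiator], so this gives about ten.
3. Accept batches that show surface phosphorus and no added roughness. Their contact angles should stay close to the bare values.
4. Implant each formulation with its own uncoated control group, and record how often capsules form, how thick they are and their collagen per area.

Smooth PMPC can keep fibrosis low across your whole stiffness range, although support comes from just one mouse strain, site and duration. If your histology agrees, choose the formulation by tissue match and toughness.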